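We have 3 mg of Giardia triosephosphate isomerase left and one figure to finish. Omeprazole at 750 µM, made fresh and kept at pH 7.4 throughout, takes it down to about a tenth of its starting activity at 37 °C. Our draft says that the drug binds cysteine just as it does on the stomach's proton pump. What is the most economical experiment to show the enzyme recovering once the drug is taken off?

Plan for a figure that may show no recovery, and hold that sentence in the draft. The pump encounters acid-activated drug and forms a disulfide. Under your conditions, expect an attachment that resists DTT, most likely between cysteine sulfur and the benzimidazole's C2 carbon.

Split one reaction four ways. Leave one part alone, and bring the others to 5 mM DTT as activity passes roughly 75%, 50% and 20%. Plot all four over time. Three horizontal branches off a falling curve mean that DTT only consumed free inhibitor. Reversal requires branches that turn upward.

Spend the remaining protein on Ellman counts in SDS, before and after 15 minutes with DTT. Clear and desalt each sample, then recheck its concentration. Avoid concentrating toward 200 µM, where modified enzyme may precipitate. Include a sample reduced while denatured, to check for a hidden disulfide.

If the missing thiols and activity both stay missing, write "DTT-resistant cysteine modification". Offer the thioether only as a likely explanation, since these measurements cannot identify the bond.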